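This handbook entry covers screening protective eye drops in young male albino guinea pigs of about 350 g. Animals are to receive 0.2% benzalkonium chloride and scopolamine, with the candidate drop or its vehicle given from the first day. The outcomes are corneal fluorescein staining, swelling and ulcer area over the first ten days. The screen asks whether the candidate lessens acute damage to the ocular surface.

Timing needs special care when this regimen is used to study pain. Corneas are almost numb around day 10 and hypersensitive by day 21, so pain studies take their baseline on day 21. This screen measures acute surface damage, which does not depend on later hypersensitivity. The ordinary short timeline is correct.

1. Arrange veterinary monitoring and humane endpoints before dosing. Swelling and ulceration can be severe within the ten days, and staff must know when to remove an animal.

2. Examine both eyes with a slit lamp on day 0, and record staining and swelling. This is the baseline, because protection is judged from an uninjured surface.

3. Randomize animals to candidate or vehicle, and include saline controls. The vehicle group shows the damage caused by induction, while the saline group shows what handling and instillation contribute.

4. Give benzalkonium chloride in both eyes three times daily and 0.5 mg of subcutaneous scopolamine hydrobromide four times daily. Keep the times consistent so that the groups receive the same challenge.

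5. Start the candidate and vehicle on the first day, leaving a fixed interval after the inducing drops. This limits the chance that one drop simply washes out the other.

6. Have a masked examiner score the eyes at fixed visits, such as days 3, 7 and 10. Use the same dye volume and viewing delay each time, since both affect staining.

7. Compare candidate and vehicle at matching visits, treating the animal as the unit because its two eyes are not independent. Report welfare removals by group, since omitting the worst eyes would distort the result.

8. End the experiment on day 10. Swelling and ulcers mostly resolve by day 21, so waiting would add animal burden and miss the injury of interest. Advance candidates that reduce damage relative to vehicle.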